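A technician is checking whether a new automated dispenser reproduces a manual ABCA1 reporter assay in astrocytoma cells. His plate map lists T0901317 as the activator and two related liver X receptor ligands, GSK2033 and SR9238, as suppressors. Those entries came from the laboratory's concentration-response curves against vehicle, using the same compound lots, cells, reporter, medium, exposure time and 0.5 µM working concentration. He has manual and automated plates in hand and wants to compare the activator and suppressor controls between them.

He can use the groups as written. To see why, consider what sets a well's reading.

The ligand favours certain receptor-coregulator complexes, those complexes set transcription at the promoter, and transcription determines the light. Direction therefore belongs to a particular compound under particular conditions. Trouble arises when it is borrowed from a published label or a chemical relative. For example, BE1218 shares the inverse agonist label with these two suppressors but, on limited evidence, partially activates the astrocytoma ABCA1 reporter.

Here the entries came from responses against vehicle in the very system being used. Nothing has been borrowed, so the ordinary comparison follows.

1. Each plate has its own baseline. Average its vehicle wells to obtain V, and subtract V from each treated reading C. The difference is positive for activation and negative for suppression.

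2. Overall brightness can vary between plates, multiplying all readings by a common factor. Dividing by another difference from the same plate cancels that factor. With T as the mean of the T0901317 control wells, calculate R = 100 × (C − V)/(T − V). This expresses each response as a percentage of the control used on both sets of plates.

3. Assign wells according to the existing map. Keep the compound names visible within the suppressor group, since a shared direction need not mean an equal effect.

4. Compare mean R for each suppressor between manual and automated plates, judging the difference against variation among replicate plates and the laboratory's usual acceptance limits.

5. The activator averages 100 by construction, so compare its fold induction, T/V, instead. Also compare the scatter among replicate wells for every control.

If the values agree within those limits, the dispenser reproduces the manual controls. He needs no fresh classification or coactivator assay to reach that conclusion.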